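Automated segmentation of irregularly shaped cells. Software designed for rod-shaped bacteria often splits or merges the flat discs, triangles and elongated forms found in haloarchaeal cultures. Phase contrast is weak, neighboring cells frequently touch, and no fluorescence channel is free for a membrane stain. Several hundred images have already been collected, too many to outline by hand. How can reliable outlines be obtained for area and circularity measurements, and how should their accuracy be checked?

I would fine-tune Cellpose, which handles varied shapes well. Correct uneven illumination, run a pretrained model, and hand-correct every cell in 15 to 20 crops covering all shapes, touching cells and poor contrast. Retrain and repeat once or twice. If elongated cells still split, try Omnipose.

For validation, outline about 200 cells in images withheld from training. Count splits, merges and misses, and check area and circularity bias for each shape and strain. A median intersection over union above 0.8 is a reasonable target, and a second annotator shows what is achievable.

Measure circularity from consistently smoothed contours, because pixelated edges inflate perimeters. Exclude border cells and unresolvable clumps, reporting the fraction lost. For future images, diluting cells before mounting will save much of the correction.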